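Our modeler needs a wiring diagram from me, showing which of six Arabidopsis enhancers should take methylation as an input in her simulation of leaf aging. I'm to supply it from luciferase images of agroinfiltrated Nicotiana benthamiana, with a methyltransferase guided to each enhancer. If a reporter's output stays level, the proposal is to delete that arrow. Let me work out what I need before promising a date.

Deleting an arrow asserts that methylation doesn't matter, and a level methyltransferase reading can't support that. In this host, a reporter with no noticeable gain from a methyltransferase can fall markedly under targeted demethylation. If I missed such a dependence, her simulation would predict no consequence from losing methylation. The pattern is known for only one methylation-activated element, so I'll enter the starting state of all six as unknown.

I need a removal experiment running beside the addition experiment. Each enhancer goes upstream of a 35S minimal promoter and luciferase, on a construct that also holds UBQ1-driven dCas9-TET1cd and a guide. Seeing a response can depend on the guide, so I'll target the center and each end separately, making eighteen constructs. Dead TET1cd will tell me whether a change needs catalysis. I'll also include dCas9 alone, a scrambled guide and methylation-independent LAP1, then spray with luciferin and image.

I'll quote a date that covers both experiments, and keep the arrow for every enhancer that responds specifically to either active enzyme.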